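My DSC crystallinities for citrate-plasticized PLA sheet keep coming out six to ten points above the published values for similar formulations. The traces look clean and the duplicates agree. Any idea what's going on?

My best bet is a difference in how the crystallinity is calculated, because a steady offset with good duplicates is systematic. Six to ten points is only about 6 to 9 J/g of PLA, which any of these could supply, likeliest first:

- Crystals formed during the scan may be getting counted. Subtract both the cold-crystallization exotherm and any small exotherm just before melting. Citrate can shift cold crystallization down to 70 to 90 °C and broaden it enough to hide in the baseline.
- The papers may use different conventions. A sample that is 40% crystalline using 93 J/g becomes 35% using 106 J/g. Dividing by the PLA fraction is correct for crystallinity of the polymer, but not everyone does it, and at 15% plasticizer it turns 34% into 40%.
- Your baseline may be inflating the net heat. Start at about -20 °C, subtract an empty-pan run, and integrate everything from just above the glass transition to the melt in one go.
- Your sheet may really be more crystalline. Lower D-lactide content, slower cooling and storage all encourage this, and well-plasticized PLA can crystallize at room temperature. Check also that you aren't comparing your first heat with their second.

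The quickest test needs no instrument time. Recalculate one trace exactly as the closest paper does, using 100 × (melting enthalpy minus exotherms) / (reference enthalpy × PLA weight fraction) as your starting point, and compare the raw J/g values too.

If the gap survives, check the enthalpy calibration with indium. Then melt 5 to 8 mg at 190 °C for three minutes, quench the pan on a cold metal block and rerun it immediately at 10 °C/min. An amorphous specimen should give a net heat within 2 or 3 J/g of zero. A clearly positive result points to your integration or an incomplete quench, while zero suggests your sheet values are real. WAXS on the sheet and a quenched piece is the fallback, and if it confirms the difference, report your numbers with the thermal history.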